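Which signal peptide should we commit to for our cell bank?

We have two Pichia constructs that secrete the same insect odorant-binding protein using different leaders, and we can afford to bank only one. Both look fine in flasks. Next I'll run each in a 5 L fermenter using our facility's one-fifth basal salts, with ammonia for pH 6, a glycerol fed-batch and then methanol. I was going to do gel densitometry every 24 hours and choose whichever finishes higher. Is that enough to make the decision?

**Put about 5 g/L ammonium chloride in both fermenters from the beginning.** Otherwise you may just be measuring which culture escaped proteolysis. In salts that dilute, it can strike quickly and wipe out the secreted protein inside your 24-hour gap, making a good leader look useless.

Having ammonia on the pump doesn't cover you, since it is dispensed according to acidity. At your pH, starting ammonium in mM is roughly 1.1 times the phosphoric acid, minus KOH, plus any ammonium added as salts. Yours comes to about 70 mM, or just 12 g/L of dry yeast's worth.

Here is what I would do:

1. Mix the base medium with your normal glycerol and trace elements. One liter takes 0.2 g calcium sulfate, 0.8 g KOH, 2.8 g magnesium sulfate heptahydrate, 3.5 g potassium sulfate and 5.3 mL of 85% phosphoric acid.
2. Stir in 5 to 6 g ammonium chloride per liter for another 100 mM or so. Set the pH with ammonia next, and inoculate last. Validate ammonium sulfate (6 to 7 g/L) before swapping it in.
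3. If you purify by ion exchange, budget for dilution or diafiltration, because you'll start some 12 mS/cm higher. Don't trim the supplement until a side-by-side run shows you can.
4. Once the glycerol feed is on, freeze supernatant and check ammonium every few hours, supplementing promptly if it is running down. Use reducing gels, as your protein's disulfides could mask nicks. If a band comes and goes, that leader worked and the product was degraded.
5. Compare the constructs at their best intact yields, and harvest accordingly. If they degrade with ammonium to spare, cut back induction time and biomass.

The fix lacks controlled testing, and nitrogen starvation is only the suspected trigger. It comes from slow methanol strains with short inductions, lowered copper and EDTA present, and it may not stop all clipping. Denser, faster or longer cultures may need a bigger dose and extra phosphate, potassium and magnesium, so let step 4 guide you.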